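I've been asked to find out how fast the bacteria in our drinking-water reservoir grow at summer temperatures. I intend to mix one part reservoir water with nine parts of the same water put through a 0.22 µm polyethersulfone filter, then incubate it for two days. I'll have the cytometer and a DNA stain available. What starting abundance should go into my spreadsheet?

I can't just divide by ten. In coastal seawater, about a tenth of heterotrophic prokaryotes cross such filters, especially small-celled groups, which would double my start. The fraction isn't established for fresh water and varies with membrane material, so I'll measure it.

I'll count stained reservoir water (N), fresh filtrate and a cell-free blank at identical settings that catch dim cells. If filtrate exceeds the blank, f is filtrate over whole water, both blank-corrected; otherwise it is negligible. I'll plan on N × (0.1 + 0.9f) and enter each bottle's actual time-zero count.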